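Dear student,

Serine 505 of phospholipase D1 accepts an activating phosphate. Replacing it with alanine prevents that, but reportedly also abolishes resting activity, for unknown reasons, so the lost response exaggerates the phosphate's importance. Glutamine blocks the site and spares resting activity. Even a single substitution can take away more than its designer intended.

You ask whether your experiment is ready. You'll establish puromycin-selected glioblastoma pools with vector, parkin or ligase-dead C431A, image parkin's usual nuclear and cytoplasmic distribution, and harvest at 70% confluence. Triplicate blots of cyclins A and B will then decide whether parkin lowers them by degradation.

Your alanine also carries the whole argument, and the function you assume it spares is parkin's repression of transcription. Lose that, and cyclins made in greater amounts will look like cyclins rescued from destruction. C431S impairs repression of both transcripts. C431A is untested but probably does too, so here you can't count on a different residue to help.

Before starting, add a pool expressing catalytically intact parkin with an N-terminal nuclear export signal. Verify redistribution by imaging and fractionation, and titrate wild type to match, since the fusion may express poorly. Measure both mRNAs in every pool. The fusion should stop repressing both, yet still lower cyclin B protein while cyclin A recovers. Take whichever protein still falls into a half-life assay.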